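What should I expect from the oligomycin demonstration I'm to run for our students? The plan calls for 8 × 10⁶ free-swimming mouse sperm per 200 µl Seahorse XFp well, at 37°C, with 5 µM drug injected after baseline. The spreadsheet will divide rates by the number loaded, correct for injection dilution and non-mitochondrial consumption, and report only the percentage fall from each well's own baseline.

That divisor counts the whole sample, although the instrument observes only a sliver of it. Crediting a signal to cells that never contributed makes each one seem less active. With swimmers, the 2 µl chamber holds 1% of the well, so the intermediate per-sperm figures will be about a hundred times too small. An absolute rate would need the chamber's population, worked out from a post-run count.

But for that error to mislead anyone, it has to survive into the reported quantity. We are dividing a well's treated rate by its own earlier rate. The same factor of a hundred sits above and below the line, and cancels.

I expect mitochondrial oxygen consumption to drop by about 70%, whichever cell number is used. I'll run the free-swimming sperm as planned and leave the spreadsheet alone.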